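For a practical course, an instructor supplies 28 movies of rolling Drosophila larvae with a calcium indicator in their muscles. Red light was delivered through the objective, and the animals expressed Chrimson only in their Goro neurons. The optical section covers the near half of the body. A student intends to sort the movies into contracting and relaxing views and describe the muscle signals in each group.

1. What would a hasty prediction get wrong?

It would assume about 80% contracting views. That expectation applies when light through the objective activates nociceptors, because larvae roll toward the side receiving that input.

2. Which fact settles this case?

Chrimson is confined to the Goro command neurons. They act downstream of the nociceptors, so the trigger supplies no one-sided nociceptive input, and both views can occur.

3. How should the student proceed?

The original plan is sound. The student should sort the movies, report the counts, and describe each group.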